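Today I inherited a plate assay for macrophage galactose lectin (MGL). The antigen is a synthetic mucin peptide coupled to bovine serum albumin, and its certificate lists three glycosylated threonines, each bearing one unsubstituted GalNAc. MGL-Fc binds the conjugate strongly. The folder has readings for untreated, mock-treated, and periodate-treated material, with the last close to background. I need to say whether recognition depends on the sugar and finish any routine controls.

I'll compare oxidized with mock-treated conjugate and read the loss of signal in the usual way, as evidence of sugar dependence.

I would hesitate with a complex glycoprotein such as a galactose-rich hemocyanin. There, periodate spares 3-substituted inner residues, and MGL binding can increase, perhaps because damage to outer sugars exposes them. My certificate rules that out. Each glycan is a lone GalNAc with its 3- and 4-hydroxyls free, so periodate cuts exactly where MGL binds. No inner sugar exists to be uncovered, and the albumin contributes no glycan chains of its own.

That leaves a short job.

First, I'll subtract the blank wells and divide the oxidized signal by the mock signal, using a receptor concentration below saturation. This gives the fraction of binding retained. I'll also check that mock and untreated readings agree, so I know the buffer and handling did no harm.

Second, I'll confirm comparable coating with an antibody to albumin. A conjugate that failed to stick to the plate would also give a low reading.

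Third, I'll check in the protocol that excess periodate was removed and that every sample was probed in the same calcium-containing buffer. MGL needs calcium, and I don't want a buffer difference mistaken for a treatment effect.

Fourth, I'll run the untreated conjugate with free GalNAc and, separately, with EDTA. Both should suppress binding. I'll put the unglycosylated peptide conjugate on the same plate, since periodate can also oxidize some amino acids and this tests the need for sugar without any oxidation.

There is no reason to order PNGase F, because this antigen has no N-glycans, or to search a dose series for a hidden gain. If the routine controls behave, I'll report that MGL recognition of the conjugate depends on its GalNAc and keep the oxidized material as our negative control.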